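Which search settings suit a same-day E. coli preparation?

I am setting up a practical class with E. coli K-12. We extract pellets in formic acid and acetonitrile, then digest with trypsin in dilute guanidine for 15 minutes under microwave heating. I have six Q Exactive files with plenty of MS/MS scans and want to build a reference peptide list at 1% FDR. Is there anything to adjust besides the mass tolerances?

Data like yours arise when trypsin gets only minutes to work in a hot solution that still contains denaturant. Many lysine and arginine sites can survive, so much of what the instrument fragments is long and partly cleaved. With the usual allowance of two missed cleavages, the right answers for those spectra are absent from the candidate list. Your output will look tidy while lacking perhaps half or more of the identifiable peptides.

Begin with five missed cleavages and a maximum mass near 6,000 Da, and make sure the length and charge caps do not shut the same peptides out.

To justify this, calculate M = z × (m/z − 1.0073) from every MS/MS scan header, and plot the distribution. Well-digested material has only a small tail beyond 3,000 Da. Using identified spectra alone would hide the excess.

Next, rerun a couple of files at each allowance from two to five, changing nothing else. Values beyond five are uncharted, but try them if identifications keep rising. Use the smallest near-plateau value throughout, after verifying that the extra peptides carry additional uncleaved sites and clearly outscore decoys.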